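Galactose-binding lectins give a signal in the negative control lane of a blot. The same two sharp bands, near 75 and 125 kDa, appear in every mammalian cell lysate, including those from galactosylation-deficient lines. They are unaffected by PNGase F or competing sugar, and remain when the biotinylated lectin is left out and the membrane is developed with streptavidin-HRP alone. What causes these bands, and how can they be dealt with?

These are almost certainly endogenous biotin-containing carboxylases, which bind streptavidin directly. The band near 125 kDa is pyruvate carboxylase, and the one near 75 kDa contains the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylases, which often run together. You may also see faint acetyl-CoA carboxylase above 250 kDa. Their biotin is covalently attached and survives SDS-PAGE, and your streptavidin-only result already shows that the lectin is not responsible.

There are three good ways to deal with them, in order of preference:

1. Avoid biotin detection. Use a lectin conjugated directly to HRP or a fluorophore, starting around 1 µg/mL and titrating. If sensitivity is too low, use a fluorescein-labelled lectin followed by anti-fluorescein HRP.
2. Block the endogenous biotin if you want to keep your current lectins. After normal blocking, incubate with unlabelled streptavidin at about 10 µg/mL for 30 minutes, wash, then add free biotin at about 50 µg/mL for 30 minutes to fill its spare sites. Wash thoroughly before adding the lectin. Choose streptavidin over avidin, which is glycosylated and can bind lectins.
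3. Deplete the lysate with streptavidin beads for 30 to 60 minutes at 4 °C before adding sample buffer. This is useful when blocking is incomplete, although you may lose some other protein, so measure the concentration again afterwards.

On the next blot, run a streptavidin-only strip with and without the biotin block or depletion to confirm that the bands have gone. Include asialofetuin as a positive control and a strip with 0.2 M lactose to confirm specificity. Block with glycoprotein-free BSA, since milk contains biotin, lactose and glycoproteins. Switching to NeutrAvidin or an anti-biotin antibody will not help, as both recognise the same proteins.

Your existing blots remain interpretable away from these two positions. If nothing of interest runs there, you can simply mark the bands as endogenous biotinylated proteins and show the streptavidin-only control alongside.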